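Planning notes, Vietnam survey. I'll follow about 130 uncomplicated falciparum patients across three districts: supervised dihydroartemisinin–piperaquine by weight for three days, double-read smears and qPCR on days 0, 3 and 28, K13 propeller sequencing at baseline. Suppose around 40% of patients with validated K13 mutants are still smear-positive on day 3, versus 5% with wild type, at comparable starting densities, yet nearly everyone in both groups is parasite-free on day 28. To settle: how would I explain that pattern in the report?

Dihydroartemisinin drives the steep early fall in parasitaemia but disappears within hours of each dose, whereas piperaquine persists for weeks and removes survivors. K13 mutations allow more young rings to survive each artemisinin pulse, so day 3 and day 28 largely test different drugs.

The groups could differ in more than K13, because piperaquine resistance often occurs in the same Vietnamese lineages and would not cancel in the comparison. To explain 40% versus 5% positivity, however, piperaquine would have to govern early clearance, where its contribution is modest. Resistance to it mainly causes later recrudescence. Starting densities are comparable and dosing is supervised, while district differences in immunity are unlikely to create an eightfold gap.

The length of follow-up matters more for the wording. Residual piperaquine can suppress surviving parasites beyond day 28, which is why 42 days is standard for this combination. Negative qPCR argues against widespread early failure but cannot exclude later recrudescence.

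The report should describe K13-associated artemisinin partial resistance, expressed as delayed clearance, with the combination still effective through day 28. The likeliest explanation is that piperaquine, helped by remaining artemisinin activity and host immunity, cleared or suppressed the survivors. Day 3 positivity alone is not treatment failure. A claim of definitive cure or full piperaquine susceptibility would need day 42 follow-up with genotyping of recurrences, ideally supported by plasmepsin 2/3 copy number and pfcrt typing.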